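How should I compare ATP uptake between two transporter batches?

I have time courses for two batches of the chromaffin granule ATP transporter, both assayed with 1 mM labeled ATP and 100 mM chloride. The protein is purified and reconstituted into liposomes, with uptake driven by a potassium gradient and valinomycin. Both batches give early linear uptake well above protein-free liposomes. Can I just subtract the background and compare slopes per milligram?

Yes, that is the right analysis for these data.

Your concentrations would be a concern in native chromaffin granule membrane vesicles energized by the V-ATPase. There the chloride optimum depends on ATP, and at 1 mM ATP, 100 mM chloride all but eliminates uptake. You have purified protein driven by a potassium diffusion potential, a system that shows no clear inhibition at high chloride. Both batches also share the same ATP concentration, so you have no reason to change the buffer.

Subtract the protein-free signal at each time point, and convert counts to nanomoles using the specific activity. Fit a straight line to the early linear portion and divide its slope by the amount of transporter actually incorporated into the liposomes. Then take the ratio of the two batch rates, estimating uncertainty from independent reconstitutions.

As in any liposome comparison, match the lipids, potassium gradient, valinomycin and temperature. Report the results as specific activities at 1 mM ATP and 100 mM chloride.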